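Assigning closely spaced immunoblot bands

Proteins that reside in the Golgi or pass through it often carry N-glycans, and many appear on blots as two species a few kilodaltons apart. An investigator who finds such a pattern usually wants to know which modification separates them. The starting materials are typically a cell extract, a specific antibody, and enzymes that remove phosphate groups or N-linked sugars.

Testing each enzyme in isolation is insufficient, because a doublet may resist both treatments and still collapse when they are combined. Masking of the shift and shielding of the phosphate are possible explanations, and an active enzyme control rules out neither. The evidence is narrow, so each protein needs its own test.

Prepare four matched aliquots with protease inhibitors and no phosphatase inhibitors. One is a mock, two receive single enzymes, and the last receives PNGase F followed by phosphatase and its cofactors. Denature them all beforehand and counter the SDS with nonionic detergent. Resolve them on one gel, paying closest attention to whether phosphatase closes the gap left by PNGase F.

Closure with PNGase F alone implicates N-glycans. Closure requiring phosphatase indicates probable phosphorylation, provided that total signal is preserved and inactive enzyme has no effect. Persistence after complete double digestion favors cleavage, O-glycosylation or alternative initiation, although some phosphate may resist removal. Phosphorylation that leaves mobility unchanged is invisible in this assay.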